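At a glance, the enzyme ACAT seems to emerge from inhibition more active than ever, because cells esterify cholesterol above normal rates after washout. In fact, cholesterol has banked up beside the idle enzyme, and the assay responds to that surplus as well as to recovery.

A Raman scan can similarly suggest that an electric field turns liquid crystal molecules much more at one depth than another. Yet the field also deforms the focus, changing how much light is gathered at each depth. Both treatments have two routes to the reading, and only one is of interest.

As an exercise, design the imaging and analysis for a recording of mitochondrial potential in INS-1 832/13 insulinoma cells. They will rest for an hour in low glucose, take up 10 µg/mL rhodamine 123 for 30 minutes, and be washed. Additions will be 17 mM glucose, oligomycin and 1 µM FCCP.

To solve this, look for oligomycin's second route. The intended one runs through potential, which drives cytosolic dye into mitochondria, where it is quenched. The other, like the cholesterol surplus or deformed focus, disturbs a supposed constant: oligomycin can dim the mitochondria themselves. Whole-cell averages can thus show a reproducible hyperpolarization where there is none.

Although Raman spectra can be corrected with a reference band, this design must separate the signals in space. Acquire at 60×, NA 1.4, and about 0.2 µm per pixel. High-pass filter to obtain a mitochondrial trace, then use the filtered series' maximum projection to select nuclear regions that are never invaded. Measure these unfiltered, subtract background, and divide by baseline. Require a rise with FCCP, and interpret only a nuclear fall as hyperpolarization.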